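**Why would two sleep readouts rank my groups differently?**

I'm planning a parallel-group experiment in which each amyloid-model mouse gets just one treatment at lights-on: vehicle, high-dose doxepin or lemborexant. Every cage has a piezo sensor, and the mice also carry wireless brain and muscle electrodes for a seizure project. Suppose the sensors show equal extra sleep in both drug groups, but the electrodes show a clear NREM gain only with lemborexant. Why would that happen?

**Best answer:** Piezo scoring overstates sleep more under high-dose doxepin than under lemborexant in these mice, especially after lights-off. The reason is unsettled. Because it relies on movement and breathing, it may count sedated, quiet wakefulness as sleep, though recording conditions could contribute. Using separate groups doesn't make equal readings mean equal sleep.

Your electrodes provide EEG/EMG, so use them to compare total sleep. Call the groups matched only if the confidence interval excludes a difference that is substantial relative to the gain. Otherwise, keep duration among the explanations for differing outcomes.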